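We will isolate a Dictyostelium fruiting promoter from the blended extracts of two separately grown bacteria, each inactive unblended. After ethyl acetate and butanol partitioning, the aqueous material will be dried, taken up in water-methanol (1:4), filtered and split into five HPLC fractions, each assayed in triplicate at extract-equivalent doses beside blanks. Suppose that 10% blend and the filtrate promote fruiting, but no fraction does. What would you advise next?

The active filtrate shows that the promoter survived partitioning, drying and filtration, which places the loss at the HPLC step. It could have stayed on the column or decomposed, but the origin of the material suggests another explanation. Neither bacterial extract works alone, so the activity may well require at least two compounds, one from each organism. If these elute in different fractions, every fraction will test negative even with perfect recovery. Triplicates and extract-equivalent doses cannot correct that, and further purification of single fractions would lead nowhere.

Recombination distinguishes these possibilities. If a pool of all five fractions restores fruiting, the components were separated, and omitting one fraction at a time will identify those required. Testing these with each unblended extract will then show which bacterium supplies which component. If the pool is inactive, examine the flow-through, a strong column wash and stability in the mobile phase.

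The next step is to recombine all five fractions in their original proportions and assay the pool beside the filtrate and a blank at matched doses.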